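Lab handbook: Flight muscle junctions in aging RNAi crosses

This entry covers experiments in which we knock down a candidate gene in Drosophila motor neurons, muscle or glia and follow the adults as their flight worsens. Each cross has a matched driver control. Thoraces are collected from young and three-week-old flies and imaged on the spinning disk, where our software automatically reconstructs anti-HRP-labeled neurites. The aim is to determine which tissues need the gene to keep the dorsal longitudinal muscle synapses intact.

Base the decision for each tissue on the fraction of boutons retaining Synapsin and dPak. The reconstruction measures membrane, which can remain or spread as synapses decay. Knockdowns can lengthen or shorten arbors, and may even move length the opposite way from a mutation in the same gene.

1. Pilot every new cross. The evidence behind these expectations is modest, so direction and effect size need checking locally.
2. Test flight at both ages before dissecting. This gives the anatomy a behavioral comparison.
3. Co-label HRP, Synapsin and dPak, with a 48-hour primary incubation at 4°C. The two markers report on the presynaptic and postsynaptic sides respectively.
4. Acquire thirty 1 µm planes from the anterior face of fiber D, keeping position and field size constant. Changing the sampled volume changes the measured length.
5. Give the software only the HRP channel for tracing and bouton detection, and check its selections by eye. Detection based on Synapsin would make depleted boutons vanish from the analysis.
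6. Lock the marker thresholds using young controls, and export 100 × positive boutons / all boutons for each marker. This is the main result. Disable automatic per-image thresholding, which can disguise fading signal.
7. Export length, bouton count and 1,000 × boutons / length in µm. Having all three separates true bouton loss from a density drop caused by elongation.
8. Compare each knockdown with its matched driver control through the genotype-by-age interaction, and test length for both gain and loss. Some backgrounds lengthen and lose density with age on their own.
9. Record a candidate maintenance defect when marker retention falls further than in controls, even if the arbor has enlarged. Never rule out a tissue because its knockdown left length intact. Claims of functional failure need separate evidence, since flies can lose markers and still fly.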